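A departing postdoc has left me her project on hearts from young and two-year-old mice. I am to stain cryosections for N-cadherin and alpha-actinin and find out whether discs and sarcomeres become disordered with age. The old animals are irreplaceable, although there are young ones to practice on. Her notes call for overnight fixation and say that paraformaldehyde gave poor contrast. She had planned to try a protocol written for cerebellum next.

First, I will mix 3% glyoxal in PBS with the acetic acid and ethanol left out. That takes 4.5 mL of 40% glyoxal and 55.5 mL of PBS for 60 mL.

If her cerebellum protocol is the 9% glyoxal/8% acetic acid one, it could ruin these hearts. It can abolish sarcomere labeling and pull fibers apart, and I might mistake that damage for aging. Merely reducing the acid would not be enough, since 0.8% can still bring N-cadherin down to the level of overnight paraformaldehyde.

Having written down the pH, I will run PBS and then fixative into the left ventricle and leave each heart immersed in the cold overnight. Washing, successive nights in 15% and 30% sucrose, and sectioning follow. An hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 precedes blocking.

Because this approach has had little validation, the young mice go first. I want peak-to-valley ratios that hold up against short as well as overnight paraformaldehyde fixation, and closely packed fibers on eosin staining.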